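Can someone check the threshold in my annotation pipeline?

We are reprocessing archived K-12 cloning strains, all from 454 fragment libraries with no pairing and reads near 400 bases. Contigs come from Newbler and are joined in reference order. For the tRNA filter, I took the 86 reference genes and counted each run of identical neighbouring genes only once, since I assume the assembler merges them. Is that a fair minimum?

Best answer: That minimum is still too high. An array that breaks a contig typically leaves no copy in the ordered sequence, and the rRNA operons take most of their tRNAs with them as well. Subtract the entire contents of those operons and of repetitive arrays around read length or longer. For K-12, you should land near half the reference total, even in your most deeply sequenced strains. Try a window of 39–53 around 46. It is only a starting guide, so recentre it on the median from several reliable archived assemblies.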